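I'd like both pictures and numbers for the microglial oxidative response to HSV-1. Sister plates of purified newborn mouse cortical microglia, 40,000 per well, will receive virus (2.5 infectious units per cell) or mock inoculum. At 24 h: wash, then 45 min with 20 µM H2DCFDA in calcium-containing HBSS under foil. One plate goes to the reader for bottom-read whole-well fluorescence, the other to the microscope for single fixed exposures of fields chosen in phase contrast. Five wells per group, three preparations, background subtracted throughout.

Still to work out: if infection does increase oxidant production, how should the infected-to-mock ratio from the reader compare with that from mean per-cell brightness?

Let's write down what each instrument sees. The reader sums fluorescence from cells and medium, while the microscope gives us the dye retained per cell. Assuming 100 µL per well, we supply 2 nmol of probe to roughly 40–80 nL of cells. Even an internal concentration of 1 mM would use only a few percent of it, so the supply should not run out.

Could loading injure the cells? Exposure to 20 µM for 45 minutes in calcium-containing HBSS, in the dark, is ordinary and mild. It would have to kill or permeabilise a substantial share of one group selectively to distort the comparison, which is unlikely. Choosing fields in phase contrast and taking single exposures also keeps light damage and photo-oxidation small.

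Next, oxidised dye leaks out over tens of minutes, comparable to our incubation, and the reader still counts it. That affects absolute signals, but if both groups retain a similar fraction, it cancels in the ratio. Only appreciably greater leakage from infected cells would pull the imaging ratio below the reader's.

Finally, we have cell number. The reader ratio is approximately the per-cell ratio multiplied by the infected-to-mock ratio of cells remaining. At 2.5 infectious units per cell, nominally about 90% encounter virus, but microglia support HSV-1 replication poorly, so we would expect some loss by 24 h rather than wholesale lysis. For illustration, a threefold rise per cell with 15% fewer cells reads as about 2.6-fold. We would need to lose two thirds of the cells to erase it, which would be obvious in phase contrast.

So we should expect both ratios to be above one and roughly similar, with the reader somewhat lower if infection costs cells. We should use background-subtracted integrated fluorescence per cell, since rounding alone can raise mean pixel brightness, and use counts from the phase images to correct for any difference in cell number.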